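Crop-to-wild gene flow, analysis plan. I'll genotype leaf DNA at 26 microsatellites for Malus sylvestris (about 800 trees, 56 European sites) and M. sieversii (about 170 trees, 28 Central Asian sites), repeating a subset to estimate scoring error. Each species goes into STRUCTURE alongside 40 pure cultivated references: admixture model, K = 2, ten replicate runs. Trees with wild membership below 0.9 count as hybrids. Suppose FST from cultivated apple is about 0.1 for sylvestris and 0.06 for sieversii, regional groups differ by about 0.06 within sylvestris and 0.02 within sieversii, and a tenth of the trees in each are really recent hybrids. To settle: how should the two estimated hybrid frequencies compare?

K = 2 need not separate wild from cultivated. STRUCTURE favours the split that most improves fit, roughly divergence × n₁n₂/(n₁ + n₂). For sylvestris, two equal regional groups score about 0.06 × 200 = 12, against 0.1 × 38 ≈ 4 for wild versus cultivated. A regional split should win, placing many pure trees with the cultivars, and replicate runs will repeat it. For sieversii, the scores are roughly 0.9 and 1.9, favouring the intended split, although weak divergence blurs individual assignments.

Estimated hybrid frequency will probably be much higher in sylvestris, despite equal true rates. Before comparing species, raise K until cultivars form their own cluster, then sum the wild memberships.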